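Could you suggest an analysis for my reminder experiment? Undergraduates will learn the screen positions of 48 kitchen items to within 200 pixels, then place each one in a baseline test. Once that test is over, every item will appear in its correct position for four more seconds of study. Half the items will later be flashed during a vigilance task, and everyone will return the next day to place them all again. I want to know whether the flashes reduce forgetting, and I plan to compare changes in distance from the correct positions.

Distance from the correct position is the right score for your design.

It needs a companion when people learn positions roughly and their baseline answers go uncorrected. Most next-day placements then land nearer those answers than the targets, and you assess stability by measuring how far each answer has moved. Your students, however, see the correct positions again after baseline. Someone who misplaces the kettle, learns from the final display and gets it right tomorrow will have moved a long way from their first answer. Scoring that movement would treat a successful correction as forgetting.

Go ahead as follows:

1. Match flashed and unflashed items on baseline error within each student.
2. At both tests, calculate each item's straight-line distance from its correct position.
3. Subtract baseline error from next-day error, and average by student and condition.
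4. Compare the conditions with a paired test, and give a confidence interval.

The change in both sets includes the benefit of the extra study, so base your conclusion on the difference between them.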